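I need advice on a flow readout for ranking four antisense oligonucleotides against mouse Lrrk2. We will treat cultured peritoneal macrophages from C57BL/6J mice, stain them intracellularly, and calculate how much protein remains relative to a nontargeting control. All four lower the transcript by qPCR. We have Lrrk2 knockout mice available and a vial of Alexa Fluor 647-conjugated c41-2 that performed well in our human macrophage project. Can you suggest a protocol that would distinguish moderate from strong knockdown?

Cultured macrophages from mice start with roughly 20 percent of the LRRK2 found in their human counterparts. Untreated wild-type cells may already sit at knockout background, leaving no measurable range for knockdown. Because the likely limit is the amount of protein, shopping for clones may get you nowhere.

1. Obtain BAC transgenic donors that overexpress unmutated mouse Lrrk2 under its native promoter (JAX 012466). Their macrophages reach about human levels and still express the mouse transcript you are targeting. Collect cells from knockouts and a few nontransgenic littermates too.

2. Work out the stain on splenocytes. Apply a viability dye and surface antibodies, fix, permeabilize, and test a dilution series of c41-2. Keep the dilution that best resolves transgenic from knockout cells in the live CD45-positive, CD11b-positive gate.

3. Confirm the separation in untreated peritoneal cultures. The approach has had little validation, so check it in your own cells before screening. If transgenics resolve and littermates do not, endogenous Lrrk2 is below detection. If neither resolves, repair the staining first.

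4. Treat transgenic and knockout cultures with each oligonucleotide and the nontargeting control, using separate mice as replicates. Stain and acquire them together.

5. For every treatment, calculate specific signal as the transgenic macrophage median minus the knockout macrophage median. Percent remaining is 100 times the specific signal with the test oligonucleotide, divided by the specific signal with the control.

6. Rank the candidates, recording any that reach background as below detection. Such a result does not prove that the protein is gone.

7. Report that the ranking was obtained in overexpressing cells, which may respond differently. Confirm your best candidates at native levels by immunoblotting wild-type cultures beside a knockout lane.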